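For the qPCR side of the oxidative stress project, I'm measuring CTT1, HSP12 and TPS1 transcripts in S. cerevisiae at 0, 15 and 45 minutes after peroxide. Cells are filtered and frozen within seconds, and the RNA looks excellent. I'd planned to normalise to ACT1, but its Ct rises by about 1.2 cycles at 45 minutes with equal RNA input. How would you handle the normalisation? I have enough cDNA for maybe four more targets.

I'd drop ACT1 and normalise to the geometric mean of two or three validated references. A rise of 1.2 cycles is about a 2.3-fold fall, so using it would inflate your 45-minute inductions by that much. The fall is probably real, since growth-related transcripts commonly decline during stress.

Spend your four targets on TAF10, ALG9, TFC1 and UBC6. They are established yeast references from different pathways, though they still need checking under peroxide. Test the primers on spare or genomic DNA first to save your cDNA, looking for a single melt peak and 90 to 110% efficiency. Then run every time point and biological replicate, keeping each gene on one plate. Diluting the cDNA a few fold will stretch it if your Cts leave room.

Keep the genes whose Cts stay within about half a cycle with no consistent time trend. geNorm or NormFinder can help rank them, but inspect the raw values too, because genes that drift together can look stable. With similar efficiencies, average the chosen reference Cts for each sample, subtract that from the target Ct, and compare with time zero. Do your statistics on those delta Ct values.

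If all four rise along with ACT1, either the 45-minute reverse transcriptions were less efficient or mRNA has fallen as a share of total RNA, which is mostly ribosomal. Repeat the reverse transcription on a few samples with an equal amount of foreign RNA spiked into each. If the spike shifts too, the problem is technical. If it holds steady, the decline is biological, and I'd report expression per unit of total RNA, corrected to the spike. I'd avoid 18S as a fallback because its abundance makes it awkward to quantify alongside these transcripts.

In the meantime, plot your three targets against RNA input alone. Large CTT1 and HSP12 inductions will survive either normalisation, but a twofold change in TPS1 could be entirely due to ACT1.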